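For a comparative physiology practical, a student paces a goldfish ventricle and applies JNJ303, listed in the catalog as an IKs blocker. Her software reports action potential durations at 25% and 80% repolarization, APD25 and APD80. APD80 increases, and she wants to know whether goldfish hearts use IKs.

Question 1: Does the increase settle it?

No. Drug sensitivity varies between species. In zebrafish, JNJ303 lengthens APD80 despite scarcely blocking IKs channels, so it probably acts elsewhere. Goldfish channels need testing directly.

Question 2: What should she calculate?

She should compare APD80 − APD25 before and after treatment. IKs block should lengthen this late phase, whereas a purely early delay suggests another target.

Question 3: Which experiment should follow?

She should add JNJ303 during steady IKr block with E4031. With that parallel repolarizing current removed, a true IKs effect should become larger.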